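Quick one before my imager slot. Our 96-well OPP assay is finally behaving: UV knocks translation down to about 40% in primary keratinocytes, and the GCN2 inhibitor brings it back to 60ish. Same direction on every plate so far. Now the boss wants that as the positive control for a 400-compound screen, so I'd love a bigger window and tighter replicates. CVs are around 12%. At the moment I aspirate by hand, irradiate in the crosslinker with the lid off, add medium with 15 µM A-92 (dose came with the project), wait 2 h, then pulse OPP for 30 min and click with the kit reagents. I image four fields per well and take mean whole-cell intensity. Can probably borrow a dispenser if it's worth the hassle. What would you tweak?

I'd retitrate the A-92 first. At around 10 µM and above it can activate PERK and raise phospho-eIF2α, so your inherited 15 µM may be limiting its own rescue. Image today's plate as planned, then try these in order:

1. Run a twofold series from about 0.25 to 30 µM, with and without UV and with matched DMSO. Pick the lowest dose that gives the best rescue and leaves unirradiated cells unaffected. If you confirm by blot, use phospho-eIF2α, since phospho-GCN2 can stay strong at a working dose. That varies between systems, so check that your dose blocks the UV-induced rise in phospho-eIF2α without raising it alone. Compare a 30 to 60 minute pretreatment too, since GCN2 activates quickly, but match the control's final timing to the library's.

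2. Include 200 nM ISRIB and about 1 µM GCN2iB on that plate. Either may be a better control, with GCN2iB more relevant if you want GCN2 inhibitors. If everything plateaus near 60%, the remainder is probably independent of this pathway, so try half the UV dose and a 1 h recovery.

3. Borrow the dispenser, especially for OPP and fixative, and add both slowly in the same order so the pulses match. Uneven leftover medium also changes the UV dose, so rinse and irradiate under a fixed volume of PBS, say 50 µL.

4. Warm up the crosslinker, use energy mode and centre the plate. Check a heat map of a uniformly treated plate, and drop the outer wells if they differ.

5. Image about nine fields, gate out dying cells and take the median of the background-subtracted cell intensities. Cycloheximide wells give you the floor, and nuclear counts flag toxic compounds.

Before screening, calculate Z′ from at least 16 wells each of UV plus DMSO and UV plus inhibitor. With means of 40 and 60 and 12% CVs, you're at about −0.8. Rescue to 80 with 6% CVs would give about 0.45, so you need both improvements. If you can't get close, screen in duplicate or triplicate, which is manageable for 400 compounds, and confirm hits by dose response.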